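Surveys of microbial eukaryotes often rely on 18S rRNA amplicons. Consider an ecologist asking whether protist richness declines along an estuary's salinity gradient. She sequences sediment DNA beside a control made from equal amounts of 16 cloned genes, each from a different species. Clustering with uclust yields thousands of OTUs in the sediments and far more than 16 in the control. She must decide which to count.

The usual approach raises an abundance cutoff until the control looks right, but an even control has no rare members to reveal what the sediments are losing. Filter mildly instead, and compare sediment richness across several thresholds. The bacterial convention of 0.005% of total reads offers a starting point that needs this check for 18S. A persistent several-fold surplus in the control should prompt inspection for chimeras and contamination, followed by a change of pipeline. UPARSE, mothur and denoisers generally admit far fewer false sequences than uclust.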